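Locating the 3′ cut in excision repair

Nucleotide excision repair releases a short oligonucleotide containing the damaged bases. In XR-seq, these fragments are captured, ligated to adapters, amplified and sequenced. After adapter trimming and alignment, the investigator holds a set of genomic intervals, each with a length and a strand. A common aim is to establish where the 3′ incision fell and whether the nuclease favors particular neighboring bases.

Before counting any ends, compare the three reference bases just beyond each read's 3′ end, on its own strand, with the adapter's first three bases. KAPA HiFi can amplify unligated fragments by priming on insert bases that resemble the adapter. The trimmer deletes those bases, leaving a perfectly aligned read that stops about three or more nucleotides early. Simply tallying ends therefore misplaces cuts and creates a false downstream motif.

For each read length, divide the fraction of matching flanks by the product of the three background base frequencies. Ratios well above one, highest among short reads, suggest mispriming, although they cannot prove it for an individual read. Without enrichment, no filter is needed.

With enrichment, discard matching reads of every length. A size cutoff fails because truncated and intact reads overlap in length, and extension fails because the original ends are unknown. Keep reads matching only two bases, but distrust any lingering adapter-like motif. About 1–2% of genuine cuts will also be lost, so exclude matching background sites to avoid mistaking that depletion for biology.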